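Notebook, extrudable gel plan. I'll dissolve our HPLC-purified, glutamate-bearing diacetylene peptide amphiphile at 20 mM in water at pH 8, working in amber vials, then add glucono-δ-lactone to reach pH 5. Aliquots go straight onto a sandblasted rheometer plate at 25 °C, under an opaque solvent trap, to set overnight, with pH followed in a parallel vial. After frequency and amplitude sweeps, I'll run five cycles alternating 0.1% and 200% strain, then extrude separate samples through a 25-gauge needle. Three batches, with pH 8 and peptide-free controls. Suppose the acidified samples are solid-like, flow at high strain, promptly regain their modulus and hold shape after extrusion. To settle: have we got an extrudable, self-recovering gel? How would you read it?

Several things can imitate yielding and recovery on a rheometer, so let's see whether any fits here. A gel can slip at the plate and then grip again, giving a fall and rebound in modulus without rebuilding its network. The sandblasted surface and setting in place make that less likely. More persuasively, separate samples pass through a needle and hold their shape, which slip on the rheometer would not explain.

Drying overnight could produce a stiff rim that looks like a gel. The solvent trap limits this, and the pH 8 samples provide a check with the same peptide concentration. Diacetylenes can also polymerise once assembled, so the acidified samples could acquire covalent links that the controls do not. However, amber vials and an opaque trap remove the main trigger during preparation and testing. Incidental colouring after extrusion would not explain recovery already measured in the dark.

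Next, glucono-δ-lactone hydrolyses slowly, so continued gelation could pass for healing. After a night, that process should be largely complete, and the parallel vial tells us whether the pH has settled. The vial has a different shape from the rheometer gap, but acid is generated throughout the same mixture, so it is a fair stand-in. Slow residual stiffening would also hardly produce prompt recovery five times over. The peptide-free control covers any contribution from the acidifier itself.

Finally, 200% oscillatory strain does not reproduce the shear inside a 25-gauge needle. That would matter if we were inferring extrudability from rheology alone, but we test it directly, and we are not claiming that the extruded material has exactly its original modulus.

Given those results across three batches, I would read this as an extrudable, self-recovering gel at 20 mM, pH 5 and 25 °C. I am quite confident in that reading, as the remaining risk of an artefact looks small, and I would go ahead as planned.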